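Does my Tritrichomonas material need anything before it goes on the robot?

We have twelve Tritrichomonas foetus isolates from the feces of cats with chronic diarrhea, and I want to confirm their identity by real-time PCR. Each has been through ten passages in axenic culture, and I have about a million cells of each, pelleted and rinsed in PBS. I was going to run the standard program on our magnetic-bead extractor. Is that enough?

Yes, run the standard program. Extra preparation matters when you load cat feces itself, because fecal substances can follow the DNA through the beads and delay PCR. That is when washing the stool with chloroform:methanol before lysis is worth testing. Your isolates have had ten axenic passages and a PBS rinse, so the original stool is long gone. A solvent wash would only add handling and hazardous waste. Extract the pellets directly, include an extraction blank and your usual positive and no-template controls, and interpret the amplification as you normally would.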